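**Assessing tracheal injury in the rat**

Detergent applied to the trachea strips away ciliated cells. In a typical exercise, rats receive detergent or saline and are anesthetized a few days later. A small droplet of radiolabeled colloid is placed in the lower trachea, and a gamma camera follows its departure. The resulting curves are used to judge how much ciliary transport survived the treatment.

These curves can understate the damage, because even quiet exhalation moves mucus mouthward. Airflow takes over mainly when cilia fail, so it cannot be subtracted as a fixed background. Instead, euthanize each rat, immediately deposit the tracer, and image with the body horizontal at 37°C. Healthy cilia keep transporting, while stripped airways should clear almost nothing. Report 100 × injured initial slope/control initial slope, both measured after death. The evidence comes mostly from mice and differs between laboratories, so first confirm that healthy rats retain clearance after euthanasia and fully stripped rats lose it.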